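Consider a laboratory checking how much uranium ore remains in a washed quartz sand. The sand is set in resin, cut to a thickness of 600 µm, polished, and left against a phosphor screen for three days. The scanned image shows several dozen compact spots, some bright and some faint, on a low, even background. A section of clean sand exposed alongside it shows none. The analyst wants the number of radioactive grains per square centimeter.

Here the spots can be counted in the ordinary way. Faint spots from a section this thick would need more scrutiny in a high-voltage gas detector, where surface air pockets and dust can imitate grains, probably by accumulating charge and discharging. With that instrument, each spot must be checked for a steady count rate. This image, however, came from a phosphor screen, which stores energy passively. There is no high voltage to drive discharges, so that check does not apply and the section needs no further thinning.

Measure the background and its scatter over the clean sand. Set a threshold clearly above that scatter, apply it across the sample, and count each separate spot once. Divide by the section's area, and report the threshold and exposure time with the result. Use elemental mapping if the grains' composition needs confirming.

The usual limits remain. Neighboring grains may merge into one spot, and weak or deeply buried grains may be missed, so describe the result as detectable grains per square centimeter.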